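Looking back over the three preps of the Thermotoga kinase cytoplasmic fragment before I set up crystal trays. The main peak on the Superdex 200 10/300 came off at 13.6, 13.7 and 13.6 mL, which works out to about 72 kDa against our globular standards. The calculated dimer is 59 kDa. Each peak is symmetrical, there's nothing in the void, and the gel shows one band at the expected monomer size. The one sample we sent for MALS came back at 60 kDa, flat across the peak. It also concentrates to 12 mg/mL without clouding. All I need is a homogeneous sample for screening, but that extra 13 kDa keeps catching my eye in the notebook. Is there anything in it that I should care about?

No, there's nothing to worry about, so go ahead and set up trays. Gel filtration reports hydrodynamic size, and histidine kinase cytoplasmic fragments are elongated, with a long helical bundle and projecting ATP-binding domains. An apparent mass about 20% above the true one is quite ordinary against globular standards. MALS measures mass independently of shape, and a flat 60 kDa against a calculated 59 is just what a homogeneous dimer should give. With all three preps eluting within 0.1 mL, I wouldn't send the other two for MALS.

For the first screens, I'd do the following:

- Start at 10 to 12 mg/mL, and spin for ten minutes at top speed in a microfuge just before dispensing.
- Set up two broad screens, such as JCSG+ and PACT, at 20 °C, with sitting drops of 100 to 200 nL each of protein and reservoir.
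- Screen apo protein alongside protein with 2 mM ADP or AMP-PNP and 5 mM MgCl2, since nucleotide often helps order the ATP lid. Avoid phosphate in the protein buffer, as it readily gives salt crystals with magnesium.
- Look at the drops straight away, after one and three days, and then weekly. If most are still clear after a week, try about 20 mg/mL, and if most precipitate heavily, halve the concentration.

If you get no hits, try 4 °C, then consider removing any tag or trimming flexible ends. Poor crystals are worth keeping to microseed fresh screens. Flash-freeze the spare protein in 25 to 50 µL aliquots so that you can optimize with the same batch that gave the hit.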